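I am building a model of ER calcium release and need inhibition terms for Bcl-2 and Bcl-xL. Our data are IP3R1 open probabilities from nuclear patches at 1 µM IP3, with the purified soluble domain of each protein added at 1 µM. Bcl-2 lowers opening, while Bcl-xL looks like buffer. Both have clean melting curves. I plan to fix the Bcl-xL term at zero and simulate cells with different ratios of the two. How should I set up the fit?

Hold off on that zero. Your soluble domains lack their membrane anchors, a loss that purified Bcl-2 tolerates but that can silence Bcl-xL, however well it folds. Make Bcl-xL 1–233 and confirm its intact mass, since bacteria can clip the tail. Check that tens of nanomolar suppress Bax-driven liposome leakage. Then repeat the patches at 0.1, 0.3 and 1 µM beside vehicle and your old construct, and fit the term to the full-length data. The channel evidence is limited, so treat the cellular simulations as predictions to test.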